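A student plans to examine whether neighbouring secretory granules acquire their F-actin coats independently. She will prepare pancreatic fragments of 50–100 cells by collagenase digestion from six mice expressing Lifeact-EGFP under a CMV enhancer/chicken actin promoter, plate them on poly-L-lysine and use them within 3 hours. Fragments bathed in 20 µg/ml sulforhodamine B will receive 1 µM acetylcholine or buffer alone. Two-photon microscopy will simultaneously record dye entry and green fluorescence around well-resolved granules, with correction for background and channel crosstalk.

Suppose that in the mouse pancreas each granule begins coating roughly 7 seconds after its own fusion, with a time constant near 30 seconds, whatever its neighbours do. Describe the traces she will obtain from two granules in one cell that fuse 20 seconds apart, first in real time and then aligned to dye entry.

Each granule supplies its own clock, because sulforhodamine B enters as soon as the fusion pore opens. The green signal should then follow 1 − exp[−(t − 7)/30], where t is seconds since that fusion, provided the preparation and probe preserve the behaviour.

Lifeact binds F-actin and, at high expression, can compete with cofilin and alter turnover. To change the answer, it would have to suppress fusion or shift coating by many seconds. Its binding is weak and exchanges rapidly, so modest kinetic effects are more plausible than gross disruption. Both granules also share one cell's expression level, so any slowing should affect them alike without coupling them.

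Collagenase could damage receptors, and poly-L-lysine could perturb the cortex at the attachment surface. However, the events occur at apical membranes inside multicellular fragments, away from the coverslip, and overdigestion would mainly reduce their number. The bath dye is membrane-impermeant and has no direct access to actin, while buffer controls reveal unstimulated fusion.

Finally, green light from one coat could spill into its neighbour's measurement region. This would matter for touching granules, where the second might appear to coat early, but should be small for well-resolved ones.

In real time, the red traces will therefore step up at 0 and 20 seconds. The first green trace will start rising at about 7 seconds and reach 63% of its plateau at 37 seconds. The second will stay flat until about 27 seconds, when the first is already half complete, and reach 63% at 57 seconds. They will approach 95% at roughly 97 and 117 seconds. Aligned to dye entry and normalised for amplitude, the curves will superimpose within noise, each showing a 7 second lag and a 30 second time constant, as expected for independent coating.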